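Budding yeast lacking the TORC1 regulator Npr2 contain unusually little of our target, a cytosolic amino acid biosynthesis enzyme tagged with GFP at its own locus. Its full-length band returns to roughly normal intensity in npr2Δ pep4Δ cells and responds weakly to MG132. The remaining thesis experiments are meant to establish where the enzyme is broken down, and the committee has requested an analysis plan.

Two explanations predict the existing blots. The vacuole may digest the enzyme, or losing vacuolar proteolysis may quiet a nutrient signal that destabilizes it elsewhere. How often the second occurs is unknown, and stronger rescue would not exclude it. We will therefore test where their predictions differ.

1. We will quantify cytoplasmic and CMAC-defined vacuolar fluorescence in wild type, both single deletions and the double deletion, keeping single-cell values from independent cultures. Direct digestion predicts that rescued enzyme is trapped in vacuoles.

2. We will look for luminal signal and 27 kDa GFP in npr2Δ cells. Delivery predicts that free GFP, as a share of free plus full-length signal, climbs in npr2Δ and declines upon PEP4 deletion.

3. We will compare band positions before and after phosphatase treatment. Less phosphorylation in rescued cells would favor altered signaling.

4. Controls will include a known proteasome substrate for MG132 and a double-mutant cycloheximide chase to detect other routes, alongside untreated cultures because cycloheximide stimulates TORC1.

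The thesis will claim vacuolar degradation only if the first two predictions hold. If rescued enzyme remains cytoplasmic, it will describe a possibly indirect dependence on vacuolar proteases.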